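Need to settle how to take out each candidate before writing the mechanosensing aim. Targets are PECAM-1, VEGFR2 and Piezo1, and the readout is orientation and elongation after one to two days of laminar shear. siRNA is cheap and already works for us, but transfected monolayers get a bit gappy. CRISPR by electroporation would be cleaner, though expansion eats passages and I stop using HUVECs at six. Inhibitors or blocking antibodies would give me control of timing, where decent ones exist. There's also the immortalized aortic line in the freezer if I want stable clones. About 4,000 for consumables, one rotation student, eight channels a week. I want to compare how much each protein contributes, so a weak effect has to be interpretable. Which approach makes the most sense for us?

I'd use Cas9 ribonucleoprotein electroporation in early HUVECs and study the pools without cloning. A weak effect after siRNA could always reflect residual protein, and gaps themselves impair alignment, so knockdown is a poor basis for your comparison.

Electroporate at passage 1 or 2 with two or three synthetic guides per gene, allow about a week for protein loss, and freeze aliquots. That should let you run flow at passages 4 to 5. Use a safe-harbor cutting control and aim for at least 85 to 90% loss. Check PECAM-1 by flow cytometry, VEGFR2 by blot, and Piezo1 by amplicon sequencing plus the Yoda1 calcium response, because its antibodies are unreliable. Recheck at the passage you shear, especially for VEGFR2, since those knockouts may be outgrown.

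Flow medium could change your ranking, because HUVECs can need VEGFR2 to align and elongate in M199 yet manage without it in EBM-2 with 2% serum. Four hours before shear, switch all groups to M199 with 20% fetal bovine serum, 50 µg/mL endothelial cell growth supplement, 100 µg/mL heparin and 1% penicillin/streptomycin. Whether this extends to PECAM-1 or Piezo1 is unknown, so recheck any weak effect in both basal media at matched serum, shear and donor.

Eight channels gives you the control and three knockouts in duplicate each week, with static wells alongside. Allow a month for validation, then four to six weekly runs across three donors or lots. Match starting density and image at both 24 and 48 hours, so you can distinguish delayed alignment from failure. Treat each run as one replicate and report effect sizes with confidence intervals. Guides, Cas9 and electroporation reagents could take around half your budget, so get quotes first.

Keep siRNA as independent confirmation, and as the fallback if VEGFR2 pools won't expand. Lowering the lipid dose and reseeding densely a day after transfection usually helps with gaps. Inhibitors are better for later timing questions than for ranking, as GsMTx4 isn't Piezo1-specific, VEGFR2 inhibitors hit other kinases, and PECAM-1 antibodies needn't block mechanosensing. I'd save the aortic line for rescues or double knockouts, after checking that it aligns, because clonal variation could exceed a weak effect.

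Word the aim as testing how much each protein is required in your stated medium. PECAM-1 and VEGFR2 share a pathway, so their effects needn't add up, and even a clean negative leaves room for compensation.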